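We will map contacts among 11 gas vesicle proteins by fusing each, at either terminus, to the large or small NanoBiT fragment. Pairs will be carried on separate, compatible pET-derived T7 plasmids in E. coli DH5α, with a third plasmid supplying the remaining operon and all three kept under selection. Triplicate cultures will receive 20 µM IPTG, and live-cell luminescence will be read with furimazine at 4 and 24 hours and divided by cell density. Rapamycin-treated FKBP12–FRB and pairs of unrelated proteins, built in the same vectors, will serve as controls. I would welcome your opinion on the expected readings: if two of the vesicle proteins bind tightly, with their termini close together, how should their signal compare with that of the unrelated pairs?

The natural expectation is that a tight pair with nearby termini will reconstitute NanoBiT and shine well above the unrelated pairs, often by tenfold or more. The two fragments have little affinity for each other, testing both termini improves the chance of a workable geometry, and FKBP12–FRB provides a sensible benchmark.

All of this requires the fusions to be made. In any such screen, an occasional fusion may express poorly and be mistaken for a non-binder. That would usually affect only scattered combinations, but here there is a reason for every construct to fail together. The plasmids use T7 promoters, and DH5α has no T7 RNA polymerase. In a normal pET host, IPTG induces a chromosomal copy of that polymerase. In DH5α it can relieve lac repression, but the host polymerase still does not recognize the promoter. Nothing described on the three plasmids supplies the missing enzyme.

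Stray transcription from other plasmid sequences might yield traces of protein, but it is unlikely to support a dependable assay requiring two fusions at once. Neither waiting 24 hours nor adding more IPTG will restore T7 transcription, and dividing by cell density cannot recover a missing signal. The FKBP12–FRB control uses the same vectors, so it should also be dark or very weak, even with rapamycin.

As designed, I therefore expect the tight pair to read about the same as the unrelated pairs, near background at both times, and that result would say nothing about binding. Keep DH5α for cloning and move the assay into a T7 host such as BL21(DE3). Confirm a strong rapamycin response, adjust the IPTG concentration, and check fusion expression by immunoblot before interpreting negative pairs. Only then should tight binders stand clear of the controls.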